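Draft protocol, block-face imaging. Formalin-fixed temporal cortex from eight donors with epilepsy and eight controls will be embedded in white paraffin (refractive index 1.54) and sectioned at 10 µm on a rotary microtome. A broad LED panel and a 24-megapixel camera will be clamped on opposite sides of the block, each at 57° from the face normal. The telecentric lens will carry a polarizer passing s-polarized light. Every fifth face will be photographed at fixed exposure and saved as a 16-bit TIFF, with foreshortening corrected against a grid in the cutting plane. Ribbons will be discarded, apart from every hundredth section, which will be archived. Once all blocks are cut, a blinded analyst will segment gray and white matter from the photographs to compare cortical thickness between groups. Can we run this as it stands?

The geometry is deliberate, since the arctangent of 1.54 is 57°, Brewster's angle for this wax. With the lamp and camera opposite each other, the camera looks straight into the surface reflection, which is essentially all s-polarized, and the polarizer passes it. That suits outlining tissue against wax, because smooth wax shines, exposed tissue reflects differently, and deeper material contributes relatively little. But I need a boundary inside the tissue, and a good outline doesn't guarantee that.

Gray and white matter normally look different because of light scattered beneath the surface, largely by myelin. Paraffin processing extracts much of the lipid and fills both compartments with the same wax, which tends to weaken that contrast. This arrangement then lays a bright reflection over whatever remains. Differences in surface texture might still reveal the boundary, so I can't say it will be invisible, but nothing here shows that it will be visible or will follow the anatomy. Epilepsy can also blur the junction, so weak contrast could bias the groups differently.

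A failure here would also be permanent. The analyst first looks after all sixteen blocks are cut, and the archive holds only one section per millimetre. I therefore need to know beforehand whether this lamp position records the boundary, and photographing one spare face with the lamp in several positions would show me.

Optics alone can't predict the winner. It is experimental evidence from embedded brain, still limited, that has shown the exact Brewster position to give faint anatomy under strong knife lines. Shifting the light by a few degrees, with the polarizer still in place, brings out gray and white matter, and shifting it too far reveals tissue beneath the cut. Their brightness order can even reverse between the exact and offset positions, for reasons that remain unconfirmed.

My answer is no, and the lamp should move before any donor block is cut. I would raise it a few degrees, tilt it down toward a spare, identically processed block, and keep the offset that gives the best contrast without visible buried tissue. The best offset has to be found on this rig. I would identify gray and white matter against a matching stained section, then hold that lighting fixed for both groups so that it cannot contribute to a difference between them.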